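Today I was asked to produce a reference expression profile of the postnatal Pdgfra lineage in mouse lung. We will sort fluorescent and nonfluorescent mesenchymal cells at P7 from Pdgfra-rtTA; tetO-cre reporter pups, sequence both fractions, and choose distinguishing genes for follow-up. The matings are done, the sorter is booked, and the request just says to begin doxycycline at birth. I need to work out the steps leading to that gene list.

My comparison only works if the dark fraction is mostly outside the lineage. With weak induction, it will contain many Pdgfra cells that never recombined, and real expression differences will shrink. Deeper sequencing will not put those cells in the right tube.

My first thought was to change the mothers' diet, but the pups would get only what passes into milk, and that is probably too little. I will therefore weigh them on P0 and inject each intraperitoneally with doxycycline at 100 mg/kg. A 10 mg/mL stock in sterile saline makes this 10 µL for every gram. The dams will move from ordinary food to 625 mg/kg doxycycline chow that day and stay on it until the sort. I should describe the profile as covering cells labeled throughout the first week.

I have no firm figure for how much injection helps, so I will section lungs from the first litter before making libraries. I want most PDGFRα-positive cells to be fluorescent, with only rare labeling in undosed controls. A pure sorted fraction would not show that, since sparse labeling can also be pure.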